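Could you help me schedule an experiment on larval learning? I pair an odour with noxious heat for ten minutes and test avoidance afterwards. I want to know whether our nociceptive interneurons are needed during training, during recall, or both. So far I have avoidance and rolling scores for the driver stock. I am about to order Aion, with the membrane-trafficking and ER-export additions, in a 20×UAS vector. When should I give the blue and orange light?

Change the order to 5×UAS before working out the timing. Those additions make surface delivery efficient, and strong expression can disturb nociception without activating light. Your neurons could then be compromised during both training and recall, so no lighting schedule would separate the two.

Use pUAST-attB at attP2, without Syn21 as a precaution. First check rolling and learning in dark-reared, retinal-fed larvae against parental and no-retinal controls. If either is abnormal, rule out stray light and lower expression. Go stronger only if both are normal and silencing is too weak. The supporting evidence covers just one circuit, so these checks matter.

For the training group, give 460 nm at 0.08 mW/cm² for 30 seconds just before pairing, and reset afterwards with 595 nm at 7 mW/cm². For the recall group, give blue light just before testing. Illuminate controls identically.

About half the channels should remain open after ten minutes. Use separate larvae to confirm that rolling stays reduced that long and recovers after an immediate reset.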